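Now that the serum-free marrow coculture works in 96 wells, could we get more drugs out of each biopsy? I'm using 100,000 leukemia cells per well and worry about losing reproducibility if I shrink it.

Yes, 384-well plates should give you about four times as many conditions, and reproducibility usually holds if you preserve cells per area.

1. Start with 20,000 to 25,000 leukemia cells in 50 µL, and scale the stroma down by the same growth-area ratio.
2. Pilot 10,000, 20,000 and 30,000 cells against your 96-well format on two or three samples, using 12 vehicle wells, 12 kill controls and two reference drug curves per density.
3. Choose the lowest density that preserves viability and drug responses, with a control CV below about 15%.

Evaporation is the main new risk, so fill the outer two rows and columns with PBS. Remix cells often while dispensing. If you lack a reliable dispenser, half-area 96-well plates with 50,000 cells are easier by hand and still double your conditions.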